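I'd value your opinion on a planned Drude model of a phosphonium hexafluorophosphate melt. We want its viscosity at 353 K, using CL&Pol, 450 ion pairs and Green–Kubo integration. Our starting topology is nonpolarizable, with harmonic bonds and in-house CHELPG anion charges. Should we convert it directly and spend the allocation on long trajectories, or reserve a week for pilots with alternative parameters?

Reply: One of your fitted charges sits on a completely enclosed atom. A fit to the surrounding potential says little about such a site, since changes there can be offset elsewhere. The ambiguity may cost nothing until induced dipoles begin answering to the short-range field.

Phosphorus inside six fluorines resembles boron inside four cyano groups, where this is the suspected cause of real trouble. In phosphonium tetracyanoborates, CHELPG charges that serve tolerably without polarization give anion clusters and four- to sevenfold slower diffusion with it. Atomic dipole moment corrected Hirshfeld (ADCH) charges recover experimental behaviour, so long as only cation–anion Lennard-Jones terms are scaled. If your anion behaves similarly, longer trajectories would just refine an inflated viscosity.

Take the week, since ADCH isn't known to be better for hexafluorophosphate. Prepare CHELPG and ADCH versions differing only in anion charges, each with equivalent fluorines and a total of −1. Leave like-ion well depths unscaled in both. Look for close anion–anion contacts that grow relative to the nonpolarizable liquid, and let agreement with measured density and diffusion decide which goes into production.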